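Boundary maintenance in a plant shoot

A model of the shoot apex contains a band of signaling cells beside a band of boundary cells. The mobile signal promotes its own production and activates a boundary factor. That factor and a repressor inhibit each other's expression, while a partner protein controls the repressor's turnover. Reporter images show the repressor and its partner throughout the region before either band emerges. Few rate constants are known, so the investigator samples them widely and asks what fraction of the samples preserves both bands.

Such fractions come from integrating the equations once per sample and classifying the final pattern. When several stable states exist, each verdict reflects the initial concentrations as well as the parameters. Seeding two bands into an empty field removes a repressor that the real tissue already contains. Before it recovers, the signal may establish the boundary factor in extra cells, which then keep the repressor off. The resulting undercount can be severalfold, and small random perturbations of the zeros do not expose it.

The remedy is to give every sample the background implied by its own constants.

1. Use expression data to identify the species already present. In this case they are the repressor, its partner and their transcripts. Exclude anything absent or whose induction is under test.
2. Write their equations for one cell with no signal or boundary factor. Set each derivative to zero and apply a root finder from several guesses to check uniqueness. Integration can mislead if the subnetwork oscillates.
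3. Assign the solution to all cells outside the boundary band, including signaling cells. Within that band, set the species silenced by the boundary factor to zero.
4. Set each band's defining transcript and protein to the scaled maximum of 1, and leave the remaining species at zero.
5. If desired, replace the signal pools with their transport and decay steady state at full production. This is likely to matter much less than steps 2 and 3.

To distinguish an unsustainable pattern from one that was merely missed, compare steady concentrations with the relevant half-maximal constant, K. The signal must lie above its autoactivation K in source cells and below it in their neighbors, imports included. It must also exceed the activation K in boundary cells, while the repressor must exceed its K in cells lacking the boundary factor. Frequent simulation failures among samples meeting these conditions cast doubt on the initialization.

Finally, report both the empty and the equilibrated start for the same samples. The difference cannot be assumed from other models, steady state only approximates young tissue, and beginning near the target favors success.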